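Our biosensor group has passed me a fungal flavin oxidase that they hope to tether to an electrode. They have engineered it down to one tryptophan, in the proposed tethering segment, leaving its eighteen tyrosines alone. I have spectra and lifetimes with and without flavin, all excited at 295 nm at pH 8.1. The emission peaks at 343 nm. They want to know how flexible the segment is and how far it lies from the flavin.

Eighteen tyrosines at pH 8.1 are what catch my eye. The ionized fraction is 1/(1 + 10^(pKa − pH)), which is tiny for a pKa of 10.5 but about half if the protein lowers it to 8. Tyrosinate absorbs at 295 nm and emits at 340-345 nm, so these lifetimes may not belong to the segment alone. I have no evidence yet that this happens here, so I must identify the emitter before calculating anything.

First, I will replace the last tryptophan and measure that variant at matched concentration, pH and settings. Everything else depends on this result. Negligible emission lets me use ordinary tryptophan analysis.

If it emits, I will titrate its 295 nm absorbance against pH alongside free tyrosine and fit the pKa. A rise near 8 is only suggestive, and I must exclude impurities, unfolding and flavin changes. Subtracting its spectrum is approximate because mutation can alter the background.

I will then isolate the site with 7-azatryptophan. That means growing a tryptophan auxotroph, washing it, starving it for about 30 minutes and adding the analogue before induction. I will excite at 310-320 nm and detect near 380 nm, confirming that unlabelled oxidase gives no band and labelled oxidase retains its activity and kinetics.

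For flexibility, I will fit the anisotropy decay to r(t) = r₀exp(−t/θ). A θ near 1 ns means a mobile side chain, while one matching overall tumbling means a fixed one. Mobility supports exposure without proving it.

For distance, donor lifetimes with and without flavin give E = 1 − τDA/τD. Then R = R₀(1/E − 1)^(1/6), where R₀ is the half-transfer distance for the analogue and flavin. Removing flavin could change the structure, so I will cross-check against enhanced flavin emission. R₀ scales with the sixth root of the orientation factor κ², and replacing the free-rotation value of 2/3 with 0.02 roughly halves the distance. If the residue is fixed, I will report a range.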